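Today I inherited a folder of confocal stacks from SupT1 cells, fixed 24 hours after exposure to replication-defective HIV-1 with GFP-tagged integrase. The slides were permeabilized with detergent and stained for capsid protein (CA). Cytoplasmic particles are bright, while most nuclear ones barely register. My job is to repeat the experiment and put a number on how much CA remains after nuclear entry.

I cannot call those dim spots uncoated, because CPSF6 hides nuclear CA. The bright cytoplasmic particles never needed unmasking and prove nothing here. SupT1 cells require PF74 plus methanol, although either suffices in HeLa-derived cells.

I'll add 15 µM PF74 from hour 22 to 24 at 37°C, with DMSO in parallel, and keep it present while cells attach to coated glass. Then come 15 minutes in 4% formaldehyde, a wash, 10 minutes in ice-cold methanol, PBS, blocking and antibody. My pilot will cover each treatment, both and neither, checking GFP survival, CPSF6 removal and unchanged extranuclear CA.

I'll outline spots in three dimensions by GFP and divide their mean CA intensities by the glass-bound virion average from the identically stained DMSO slide. Several capsids can share a spot, so this won't give CA per capsid.

Since PF74 can open capsids, expose DNA and dislodge complexes from speckles, I'll find the shortest effective pulse and assess integrity, DNA exposure and position without it. Whether it erases spots is disputed, so I'll check nuclear counts against DMSO.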